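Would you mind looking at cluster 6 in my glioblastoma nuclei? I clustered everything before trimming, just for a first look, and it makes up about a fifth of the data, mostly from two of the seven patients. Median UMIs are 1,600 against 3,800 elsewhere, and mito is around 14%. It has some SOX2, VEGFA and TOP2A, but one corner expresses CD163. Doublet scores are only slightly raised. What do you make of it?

Cluster 6 may well come from dying regions of those two tumors, so don't trim it yet. Clean nuclei usually have very little mitochondrial RNA, but necrosis is common in glioblastoma and can raise it even in a good prep. Prep damage is also possible, given the lower UMIs.

- Most of it is probably tumor, given SOX2 and TOP2A. VEGFA could mean those specimens came from near necrosis, so check their histology.
- The CD163 corner is probably macrophages pulled in by the same high mito signal.
- Ambient RNA may add to the mixed markers. Doublets are less likely to explain much, as they usually raise UMIs.

Subcluster it before trimming, and compare intronic fraction, mito and markers. Debris will have few intronic reads. Macrophages should express PTPRC and CSF1R, while tumor nuclei will usually show chromosome 7 gain and 10 loss on inferred copy number. Barcodes with both profiles are doublets or contaminated.

Then run CellBender and doublet detection per sample, filter at roughly 500 genes and a provisional 50% mito, and recluster with mito regressed out. The usual 5% could discard much of those patients' tumor. Drop low-complexity groups with no lineage, and keep identifiable ones, especially with VEGFA, CA9 and NDRG1, since hypoxic tumor cells are real biology.

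A RIN of at least 7 and cleaved caspase-3 on adjacent sections would support death in the tissue. If the signal tracks poor preparation instead, filter strictly or prep another piece. Either way, check your conclusions with and without these nuclei.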